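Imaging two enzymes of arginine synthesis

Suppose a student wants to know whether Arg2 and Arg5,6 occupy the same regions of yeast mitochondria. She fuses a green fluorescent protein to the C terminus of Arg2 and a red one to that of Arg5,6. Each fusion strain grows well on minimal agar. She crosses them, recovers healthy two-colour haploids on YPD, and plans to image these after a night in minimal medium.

Normal growth with each tag alone does not establish function with both. This pair can cause arginine auxotrophy, which YPD conceals. Cleavage of Arg5,6 should leave Arg2's partner, the kinase, untagged, but that is no guarantee, perhaps because both tags weaken a larger assembly.

Before imaging, wash untagged, single-tagged and double-tagged cells. Spot tenfold dilutions from OD 0.5 on YPD, minimal agar and minimal agar with 1 mM arginine. If only the double fails and arginine rescues it, move or replace a tag and retest. Repeat for every genotype, since the vulnerable pair can change.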